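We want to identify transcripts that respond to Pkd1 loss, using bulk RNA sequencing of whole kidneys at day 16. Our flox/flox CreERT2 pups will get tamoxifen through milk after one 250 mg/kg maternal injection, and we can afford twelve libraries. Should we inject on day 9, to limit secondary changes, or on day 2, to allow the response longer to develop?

Your choice assumes that moving the trigger changes only the timing. In a developing animal it can also change how many cells respond, and a bulk measurement averages those with all the rest.

With this route, measured kidney Pkd1 deletion slides from nearly 30% on day 2 to around 1-2% on day 9. Nobody knows why it so outruns growth. Your late libraries would probably be almost entirely normal tissue, and responsive genes could look unaffected.

Choose day 2, harvesting sooner if secondary changes concern you. Before buying libraries, measure Pkd1 deletion in several litters for any injection day you might use. Copy ratios inside and outside the floxed region can miss deletions when the excised circles persist, so back them with a calibrated recombined-junction assay at each age. If you pilot day 9, allow for 1% or less and pool wells to count 100 positives.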